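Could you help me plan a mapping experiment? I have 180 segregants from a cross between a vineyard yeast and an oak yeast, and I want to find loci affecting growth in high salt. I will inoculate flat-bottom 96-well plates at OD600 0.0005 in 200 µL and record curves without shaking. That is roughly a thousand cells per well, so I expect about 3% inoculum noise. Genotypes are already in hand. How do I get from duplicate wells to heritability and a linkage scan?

Raise the starting OD600 to about 0.01, keeping 200 µL, before phenotyping anything. A thousand settled founders grow into separate microcolonies, and readings depend on which lie under the beam. Your 3% omits this noise, which lowers heritability and obscures weak loci.

The right density varies between setups, so first run both parents at several densities, four wells each, with and without salt. Adopt the lowest giving overlapping curves and a continuous lawn after a day. Then phenotype the segregants, estimate heritability using measured replicate variance, and scan the strain means.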